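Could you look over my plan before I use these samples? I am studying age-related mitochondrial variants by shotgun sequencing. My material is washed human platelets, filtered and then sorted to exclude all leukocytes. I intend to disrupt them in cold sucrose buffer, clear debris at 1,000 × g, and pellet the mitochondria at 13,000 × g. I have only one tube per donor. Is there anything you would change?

Clearing slowly and then pelleting fast is the usual route, and its weakness is that nuclear DNA can slip through the clearing step. In tissue such as moth thorax, that justifies discarding an additional pellet at a tuned force near 6,000 × g. Your platelets have no nuclei, though, and you have excluded the leukocytes, so the addition would only cost you mitochondria.

Keep your plan. Run both spins for 10 minutes at 4 °C, transferring the supernatant after the first, and build each library from the DNA in the 13,000 × g pellet.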